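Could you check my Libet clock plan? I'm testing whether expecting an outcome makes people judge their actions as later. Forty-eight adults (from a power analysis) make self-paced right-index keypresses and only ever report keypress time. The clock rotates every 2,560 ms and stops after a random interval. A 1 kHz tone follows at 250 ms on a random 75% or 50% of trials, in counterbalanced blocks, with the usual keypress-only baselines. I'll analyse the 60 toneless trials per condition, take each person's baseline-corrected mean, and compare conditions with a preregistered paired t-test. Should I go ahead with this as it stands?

The main thing your comparison has to do is separate expecting a tone from hearing one, since a tone can pull the remembered keypress later after the event. Analysing only toneless trials handles that. The movement and the ensuing silence are the same in both conditions, and random delivery means nobody can tell beforehand which trials will be silent. Because people only ever report the keypress, they also have no changing instruction about where to attend.

I wondered about the unequal trial totals, as 60 toneless trials require about 240 trials at 75% but only 120 at 50%. Fatigue or practice could shift clock readings over that time. With order counterbalanced, however, the two conditions have the same average position in the session, so steady drift cancels across participants. Both also offer ample exposure to learn the probabilities, and matching the number of analysed trials gives you similarly precise means.

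The clock brings its own biases, since people differ in how they read a moving hand, but stable personal offsets disappear in a paired comparison. Your 2,560 ms rotation is conventional, and the random stopping interval prevents anyone from working backwards from the final position. Individual reports will be noisy, though averaging 60 reduces that noise nearly eightfold, and a paired test on 48 people's means suits the question you powered it for.

Finally, silence is more surprising when tones are likelier, and the report comes after that silence. This could matter to a claim about exactly when the shift arises in the brain. Your question is whether expecting an outcome changes the judgement, however, and any response to omission is itself a consequence of that expectation, so it does not undermine your test.

Yes, go ahead as it stands. I am confident that the design is sound, and reliably later judgements on toneless trials in the 75% condition would support your hypothesis.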